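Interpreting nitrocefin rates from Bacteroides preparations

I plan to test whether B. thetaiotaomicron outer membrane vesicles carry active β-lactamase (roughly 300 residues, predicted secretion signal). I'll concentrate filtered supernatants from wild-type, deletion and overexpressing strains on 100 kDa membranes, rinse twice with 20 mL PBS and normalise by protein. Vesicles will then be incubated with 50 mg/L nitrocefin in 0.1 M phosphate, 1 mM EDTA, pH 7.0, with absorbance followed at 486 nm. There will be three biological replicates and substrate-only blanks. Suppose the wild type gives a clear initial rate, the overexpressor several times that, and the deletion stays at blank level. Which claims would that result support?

Following the enzyme from the cell, its signal sequence should take it across the inner membrane, after which it could stay with the cell, leave in vesicles or escape as free protein. Filtration removes the cells, so the first question is whether free enzyme survives concentration. At roughly 33 kDa, it should mostly pass a 100 kDa membrane. Assuming you concentrate to about 0.5 mL, two 20 mL rinses dilute freely passing material roughly 1,600-fold. Fouling would reduce that, but even with half the enzyme held back by the membrane, the rinses would clear it some 40-fold after the losses during concentration. Free enzyme would need to be in large excess or aggregated to dominate, and neither is particularly suggested here. Any vesicles lost on the filters take their protein with them, so normalisation largely compensates.

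The enzyme might also leak or detach in the assay, particularly with EDTA present. However, anything released there arrived with the washed vesicles. Even complete release would leave the claim that they carried it intact. It could raise the rate by improving substrate access, which matters only if you interpret the rate as showing the enzyme's position.

Finally, the colour could come from spontaneous hydrolysis or another enzyme. The blank covers the former and the inactive deletion preparation covers the latter. Nitrocefin is at roughly 100 μM, enough for initial rates provided you read the overexpressor early.

The result would support your intended conclusion: the vesicle preparations carry active β-lactamase, this gene accounts for essentially all detectable activity, and overexpression increases activity per milligram of vesicle protein. Report blank-subtracted initial rates on that basis. It would not establish whether the enzyme faces outward or inward, whether it is selectively packaged, or whether the vesicles protect other bacteria from antibiotics.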